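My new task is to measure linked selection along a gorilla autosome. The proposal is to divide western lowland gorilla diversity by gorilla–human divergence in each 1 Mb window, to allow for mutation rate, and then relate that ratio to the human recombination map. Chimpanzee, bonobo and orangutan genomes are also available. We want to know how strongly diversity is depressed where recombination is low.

The standard move is to fit the ratio across the entire chromosome, but that assumes my denominator relates to recombination similarly throughout. In great apes, at least one chromosome breaks that assumption. Its divergence–recombination covariance is positive and increases with split time, while its central half gives a negative, decreasing one. Dividing by divergence could then weaken my overall trend and inflate the interior one.

Since other labs' results are not uniform, I'll examine the denominator myself. For every species pair, I'll calculate the covariance of dXY with recombination, both at full length and with a quarter removed from each end, then fit slopes against split time. Intervals will come from a block bootstrap with draws shared across pairs, and I'll also try removing 30% per end. Only a wholly positive full-length interval alongside persistently negative interior ones counts as a flip. Overlap with zero means I can't tell.

I can't assume trimmed divergence is pure mutation rate, either. I'll report both slopes and show diversity, divergence and their ratio separately for each region.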